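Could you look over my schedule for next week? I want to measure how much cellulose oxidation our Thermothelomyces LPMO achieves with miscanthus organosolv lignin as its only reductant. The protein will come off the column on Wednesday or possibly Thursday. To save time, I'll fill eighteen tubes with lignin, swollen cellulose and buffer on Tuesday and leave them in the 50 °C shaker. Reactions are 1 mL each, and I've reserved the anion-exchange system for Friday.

Use Tuesday only for weighing, and wet nothing until the protein is ready. Lignin and cellulose left warm for a day can yield less oxidized sugar, even in a closed tube. Soluble phenolics seem to relay the electrons, but giving them a head start can backfire for reasons still unknown.

1. Put 10 mg of dry, unwashed lignin in each tube that needs it.
2. Once you have enzyme, add pH 5 buffer, 20 mg cellulose and 0.5 mg LPMO, making 1 mL. Work at the same brisk pace for every tube. If purification slips, move this whole step.
3. Shake the complete suspensions for 24 hours at 50 °C.
4. Read the oxidized peaks against blanks lacking enzyme or donor, and against a 1 mM ascorbate reference, which will probably be higher.

The basis for this is narrow, and experience elsewhere is mixed, so spare a few replicate tubes for your original schedule. Give them the same 24 hours with enzyme and divide their blank-corrected area by that of the fresh tubes. Prefill in future only if the result is about one or more.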